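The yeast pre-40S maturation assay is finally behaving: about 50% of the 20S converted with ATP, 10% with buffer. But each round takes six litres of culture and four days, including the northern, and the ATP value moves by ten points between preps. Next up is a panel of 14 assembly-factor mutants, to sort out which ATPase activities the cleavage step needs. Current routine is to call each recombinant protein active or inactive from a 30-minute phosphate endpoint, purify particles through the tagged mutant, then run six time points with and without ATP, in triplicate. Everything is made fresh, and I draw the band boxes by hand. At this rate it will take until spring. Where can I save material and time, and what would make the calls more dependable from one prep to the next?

Screen all 14 at two time points, saving full triplicate courses for hits.

1. Use one rising and one plateau point with ATP, plus zero and final buffer and AMP-PNP samples. Two independent preps then need ten lanes rather than 36. AMP-PNP stimulation suggests binding suffices, though failure is ambiguous.
2. Test whether two-litre preps and snap-frozen particles retain activity, then batch cultures and northerns.
3. Normalise buffer-subtracted cleavage to a frozen wild-type reference in every run. Compare mutants with their tagged wild-type counterparts too, since different baits capture different stages.
4. Quantify 18S/(18S + 20S) with fixed boxes and one background rule, blinded.
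5. Replace the phosphate endpoint with initial rates, including no-enzyme blanks, because endpoints hide partial activity. Both can miss one turnover with retained products, which might suffice for cleavage. If an "inactive" mutant supports cleavage, test single turnover with alpha-32P ATP, denaturing to count bound ADP, before calling hydrolysis dispensable.

Check that hits still contain Nob1, since stalled assembly can mimic a direct cleavage defect.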